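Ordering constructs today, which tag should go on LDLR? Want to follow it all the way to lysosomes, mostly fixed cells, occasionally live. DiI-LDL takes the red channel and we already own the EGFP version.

Keep the EGFP version for the fixed work, but permeabilize and image in neutral buffer. EGFP is quenched in acidic compartments and can stay dark in lysosomes after fixation alone, possibly because some acidity remains. If your live experiments need to show the receptor inside lysosomes, order LDLR-HaloTag today and use a far-red ligand such as JF646, which tolerates acid and separates well from DiI.

Put the tag on the cytoplasmic C terminus with a flexible linker of 10 to 15 residues, and check where your EGFP sits. A tag there faces the cytosol, meeting acid and lysosomal proteases only after the receptor is sorted into the endosome's internal vesicles.

The choice for live work comes down to these:

- HaloTag is best for following a defined pool of receptor. Label with 100 to 200 nM ligand for 15 to 30 minutes, wash and chase. The signal survives fixation.
- mTurquoise2 suits you if you want acid tolerance without buying ligand, though it is dimmer and needs excitation near 440 nm.
- EGFP is enough if you only need to watch uptake and recycling.

In fixed, permeabilized cells, your main loss will be proteolysis. Add about 100 µM leupeptin during the chase, costain for LAMP1, and use anti-GFP if the signal is weak. Fix in 4% methanol-free formaldehyde and avoid Triton and methanol, which extract DiI. Try 0.25 mg/mL saponin in neutral PBS for 20 minutes, checking that DiI survives. Brief, mild digitonin is an alternative, but may leave lysosomes sealed. If you need to skip detergent, use HaloTag or mTurquoise2 and mark lysosomes with a fixable dextran, loaded overnight and chased for three to four hours.

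Expect DiI-LDL to reach lysosomes while most of the receptor recycles. For a positive control that sends LDLR there too, grow cells overnight in lipoprotein-deficient serum, then add PCSK9 at 5 to 10 µg/mL for about four hours. It's worth putting that on today's order. Use this control to check for masked EGFP, comparing dextran-positive compartments with and without saponin.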